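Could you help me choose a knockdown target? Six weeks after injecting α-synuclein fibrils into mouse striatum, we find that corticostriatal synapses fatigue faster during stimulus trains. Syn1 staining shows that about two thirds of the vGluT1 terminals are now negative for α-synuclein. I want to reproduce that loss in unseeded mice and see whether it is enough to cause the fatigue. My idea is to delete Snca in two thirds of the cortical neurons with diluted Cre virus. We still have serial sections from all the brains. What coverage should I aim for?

Hold off on the virus, because deletion only mimics your mice if those terminals are really empty. Aggregation may obstruct Syn1's epitope, residues 91–99, and terminals that have merely dimmed can fall below your cutoff. The empty fraction could be several times smaller than it looks.

1. Take neighboring sections from every seeded and control brain. Stain one set for vGluT1 and Syn1, and another for vGluT1 and Syn9027, which binds residues 130–140.
2. Outline terminals using only vGluT1, and obtain each animal's mean background-subtracted intensity.
3. Work out 100 × (1 − seeded mean / control mean) for each antibody.
4. Count positives with a fixed threshold from each antibody's own negative control. Check that control fractions match, then see whether shifting the thresholds changes your conclusion.

If both signals fall but most terminals keep C-terminal staining, use a widespread partial knockdown, aiming near the two intensity losses. Mosaic deletion makes sense only if both antibodies show a substantial negative population. Evidence for masking is still slim, so let your own sections decide.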